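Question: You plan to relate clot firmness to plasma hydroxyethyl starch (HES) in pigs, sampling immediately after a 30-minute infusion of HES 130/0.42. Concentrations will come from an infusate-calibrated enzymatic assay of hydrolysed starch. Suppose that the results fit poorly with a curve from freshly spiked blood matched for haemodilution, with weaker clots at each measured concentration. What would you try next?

Model answer: Dilution of clotting factors is the natural suspect, but it has been matched.

The comparison, however, trusts one highly specific reagent to measure fresh and metabolised material equally. Such reagents overlook modified forms, much as a galactose-cleaving enzyme misses the galactose-on-galactose caps of zebrafish egg sugars.

This assay overlooks hydroxyethylated glucose, which becomes enriched in circulation, probably as lightly substituted starch is eliminated. Infused samples therefore read low, inflating the apparent effect per milligram.

Even an immediate sample is unlike the spike, because most of the enrichment occurs before infusion finishes. I would remeasure all hydrolysates and standards with o-toluidine, which detects both kinds of glucose. Post-infusion concentrations should come out about 15–30% higher, as they would through four hours. I would replot firmness against those values before seeking a biological explanation for any remaining difference.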